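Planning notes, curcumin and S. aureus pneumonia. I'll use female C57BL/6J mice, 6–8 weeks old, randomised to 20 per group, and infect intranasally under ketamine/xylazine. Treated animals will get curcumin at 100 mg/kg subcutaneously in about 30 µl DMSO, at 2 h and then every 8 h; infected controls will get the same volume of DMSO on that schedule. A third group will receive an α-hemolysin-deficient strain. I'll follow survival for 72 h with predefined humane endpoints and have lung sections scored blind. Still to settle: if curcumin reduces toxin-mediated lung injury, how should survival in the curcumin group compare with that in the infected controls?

Each injection delivers roughly 2 mg of curcumin in 33 mg of DMSO to a 20 g mouse. The solvent disperses rapidly and is excreted or converted to dimethyl sulfone and dimethyl sulfide. At roughly 1.7 g/kg per dose, or 5 g/kg daily, it could irritate skin and burden sick animals. However, each dose is several times below the acutely lethal range, and both groups receive the same amount. Creating a false benefit would require substantial solvent mortality that curcumin selectively prevented, which is unlikely.

Curcumin takes a different path. As the DMSO leaves, much will precipitate under the skin, and much of the absorbed portion will be conjugated or reduced before reaching the lung. These losses could limit efficacy, but the supposition that lung injury falls already implies sufficient exposure. Because α-hemolysin damage to the alveolar barrier is a major cause of death in this model, less injury should mean fewer animals reaching humane endpoints.

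Survival should therefore be higher in the curcumin group than in the DMSO controls, with later deaths and milder lung scores, provided the challenge kills a substantial share of controls. Protection will probably be partial, falling between the controls and the toxin-deficient group.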